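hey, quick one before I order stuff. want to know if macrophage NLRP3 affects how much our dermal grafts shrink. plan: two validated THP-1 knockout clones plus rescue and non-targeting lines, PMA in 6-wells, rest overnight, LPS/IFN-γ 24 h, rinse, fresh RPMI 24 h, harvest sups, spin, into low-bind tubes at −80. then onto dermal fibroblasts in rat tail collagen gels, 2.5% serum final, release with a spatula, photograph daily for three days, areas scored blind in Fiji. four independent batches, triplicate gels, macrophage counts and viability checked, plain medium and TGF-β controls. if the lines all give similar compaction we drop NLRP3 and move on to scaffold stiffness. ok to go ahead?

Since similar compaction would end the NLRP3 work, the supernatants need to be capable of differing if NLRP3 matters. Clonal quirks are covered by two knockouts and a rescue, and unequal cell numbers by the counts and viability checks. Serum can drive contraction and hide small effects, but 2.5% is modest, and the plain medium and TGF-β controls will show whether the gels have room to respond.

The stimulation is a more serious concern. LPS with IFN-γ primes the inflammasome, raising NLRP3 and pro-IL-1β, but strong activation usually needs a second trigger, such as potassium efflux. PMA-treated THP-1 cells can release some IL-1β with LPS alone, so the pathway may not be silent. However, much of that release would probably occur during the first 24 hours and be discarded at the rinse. Would anything NLRP3-dependent replace it? Once the stimulus is gone, IL-1β and IL-18 release is likely to fade, leaving mainly factors that all the lines make alike. Compaction could then match simply because the informative medium was thrown away. That makes the collection window the thing to fix before considering stronger stimulation.

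Early medium does carry LPS and IFN-γ, which may alter compaction themselves, so it needs its own control.

Go ahead with two changes. Keep the 0–24 h supernatants and test them alongside the 24–48 h ones, including LPS/IFN-γ medium incubated without cells and matching serum at 2.5%. Also assay IL-1β and IL-18 in both windows. Similar compaction is grounds for moving on only if the tested media show a clear cytokine loss in the knockouts that the rescue restores.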